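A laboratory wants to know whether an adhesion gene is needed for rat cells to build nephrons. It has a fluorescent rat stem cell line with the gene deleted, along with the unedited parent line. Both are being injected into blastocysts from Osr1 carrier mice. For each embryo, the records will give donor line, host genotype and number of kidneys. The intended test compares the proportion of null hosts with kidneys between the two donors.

Consider what must happen for a rescue to enter those records. The embryo must carry enough rat cells, and it must be alive at collection.

Let c be its tail chimerism. Kidney formation requires c to exceed a threshold T, roughly 30–40%. Survival beyond E14.5 apparently requires c to stay below about the same level. At late stages the two conditions exclude each other, so both donors can score zero whatever the gene does. At E13.5, both conditions can still be met.

Even then, with negligible rescue below T:

Overall rescue ≈ fraction of live null chimeras above T × rescue rate above T.

A deletion that merely lowers general contribution reduces the first factor and mimics a kidney defect. The comparison must therefore be made at matched c. The procedure follows from this.

1. Retain Osr1 hosts, in which nephron progenitors and ureteric bud both need replacing. Dissect at E13.5, eleven days after transfer to E2.5 recipients.
2. Score viability, genotype and kidney number throughout each litter, since even non-null chimeras sometimes lack kidneys.
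3. Obtain c by flow cytometry of dissociated tail, which reflects kidney contribution as lung does not. Validate this in non-nulls, because rescued organs are enriched for donor cells.
4. Graph kidney number against c by donor and genotype. Bracket T using the least chimeric null with kidneys and the most chimeric null without. Calculate nulls with kidneys ÷ live null chimeras above and below it.
5. Test origin with species-specific RT-qPCR. Relative to mouse Gapdh, mouse Six2 and Ret should be much lower than in non-null chimeras, while stromal mouse Foxd1 persists.
6. Compare nephron formation by WT1, PAX2 and LTL staining after five to seven days on filters in DMEM with 10% serum.

Evidence for T and the survival deadline is sparse, so calibrate with the parent line. If edited cells never reach its threshold, missing kidneys cannot establish a renal role for the gene.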